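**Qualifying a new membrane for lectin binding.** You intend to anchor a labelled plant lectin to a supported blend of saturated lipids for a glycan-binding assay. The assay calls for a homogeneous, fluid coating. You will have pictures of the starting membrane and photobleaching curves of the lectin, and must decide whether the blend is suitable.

Smooth starting lipid and complete recovery cannot establish one phase. Compare the lectin's diffusion coefficient and mobile fraction with a matched, coated fluid bilayer at assay temperature. If either lags beyond replicate scatter, test neighbouring compositions and move well inside the range that matches.

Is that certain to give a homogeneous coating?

No. It gives comparable mobility. Scant imaging shows unidentified nanoscale features after neutravidin binds wafer-supported 70:30 DMPC/DPPC, and other systems remain unsettled. Run atomic force microscopy before and after anchoring, and accept the blend only if it stays uniform.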